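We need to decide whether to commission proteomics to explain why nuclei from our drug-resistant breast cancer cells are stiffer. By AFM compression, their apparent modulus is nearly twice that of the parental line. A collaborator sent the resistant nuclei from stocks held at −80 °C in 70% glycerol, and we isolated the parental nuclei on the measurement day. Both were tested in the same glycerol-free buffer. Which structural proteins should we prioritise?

Hold the proteomics until you have compared nuclei with identical storage histories. Frozen glycerol stocks can stay about a quarter smaller in width and a third in height despite buffer exchange. Smaller nuclei tend to have higher apparent moduli, so storage might produce your entire twofold difference. That estimate is extrapolated and needs a direct check.

Prepare both lines, testing half of each fresh and half after identical storage. Match indentation and frequency, fit using each nucleus's measured dimensions, and plot modulus against radius. Pursue proteins if the difference survives matched handling.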